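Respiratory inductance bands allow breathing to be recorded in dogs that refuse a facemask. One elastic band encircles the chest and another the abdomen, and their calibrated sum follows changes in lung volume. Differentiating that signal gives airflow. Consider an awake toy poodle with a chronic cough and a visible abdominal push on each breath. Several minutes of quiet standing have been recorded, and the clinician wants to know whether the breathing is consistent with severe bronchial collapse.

Keep time on the horizontal axis. Severely affected dogs can empty quickly, then trickle air for most of expiration. A flow-volume loop squeezes that trickle into one corner and may show no scoop.

On the flow-time plot, measure the fraction of expiration remaining once flow drops below 25% of its peak. Then plot volume still to be exhaled against time, and divide the area underneath by tidal volume × expiratory time. A large fraction with an area well below one half suggests collapse. Validate any band-derived cutoffs against bronchoscopy.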